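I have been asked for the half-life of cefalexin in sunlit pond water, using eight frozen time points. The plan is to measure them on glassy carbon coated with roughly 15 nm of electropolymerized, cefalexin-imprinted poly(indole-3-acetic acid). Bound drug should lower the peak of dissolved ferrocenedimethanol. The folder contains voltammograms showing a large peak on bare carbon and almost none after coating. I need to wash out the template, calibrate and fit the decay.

My half-life depends on currents that follow concentration, and these scans don't establish that. A freshly grown film can block any probe. Extraction opens pores and may remove half the thickness, after which ferrocenedimethanol can react almost freely. Refilling the cavities would then barely change its peak, and I could end up fitting noise.

I need a probe that the emptied film still obstructs. Ferricyanide is my first candidate, even though this anionic polymer suppresses its signal. Charge repulsion and a shorter electron-transfer range may both help. The evidence covers just one polymer and template, so I'll check both probes.

First I'll make imprinted and template-free films identically, recording peaks before and after coating. I'll extract for 30 minutes in stirred 0.1 M NaOH, avoiding methanol or longer soaks, which can weaken rebinding. The next peak is I₀. It should rise substantially yet remain well below bare carbon. Complete recovery would suggest the wrong probe or a damaged coating.

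For ferricyanide, I'll use 10 mM in pH 7.4 phosphate buffer, with differential pulse scans from +0.55 to −0.30 V versus Ag/AgCl (100 mV, 50 ms pulses, 20 mV/s). After reading I₀, I'll rinse with a fixed water volume, stir in probe-free standard until the response levels off at around 30 minutes, rinse identically and read I.

I'll choose the probe by S = (I₀ − I)/I₀ and its margin over the control. Then I'll calibrate both film types against log concentration over 10–1000 nM, with a fresh film for every measurement. Similar slopes would mean much of the response is nonspecific.

Pond-water blanks and spike recoveries come next. I must also test related compounds, because breakdown products retaining the side chain might bind and make decay look slower. Only then will I fit ln(concentration) against time and, if it is linear, report the half-life as −ln(2)/slope.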